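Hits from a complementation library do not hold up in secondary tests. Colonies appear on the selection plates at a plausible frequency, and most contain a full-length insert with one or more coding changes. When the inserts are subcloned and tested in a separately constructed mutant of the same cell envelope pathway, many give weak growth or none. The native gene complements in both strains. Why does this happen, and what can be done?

The likeliest explanation is that many colonies grew because of something other than the insert, such as a host suppressor, reversion, or leaky expression in a depletion strain. Envelope mutants pick up suppressors readily, and most clones in a mutagenised library carry coding changes anyway, so finding them says little.

Next most likely is that the variants work, but only weakly. The selection strain may have residual activity, lower pathway flux or a helpful second mutation that the other lacks. The native gene can have enough spare activity to hide that difference. If blocking your pathway kills by trapping intermediates, check whether its first enzyme was on an inducible promoter during selection. That can let weak variants survive, probably by supplying less precursor, even if the strain makes nearly normal amounts of product with the native gene.

Subcloning may also have changed expression, by leaving behind a promoter or copy number mutation or altering the ribosome binding site. Finally, a colony can carry several plasmids, so you may have subcloned a passenger.

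To separate these, recover plasmids from 10 to 20 hits, purify them through single colonies in a cloning strain, and sequence them whole. Put each original plasmid and its subclone into fresh stocks of both mutants, alongside empty vector and the native gene. Recover under permissive conditions, then spot tenfold dilutions of three transformants each on identical selective medium.

If the original plasmid fails in the fresh selection strain, suspect a host mutation and drop the hit, unless the colony held a second plasmid. If the original works but the subclone fails, restore the original expression context or titrate the inducer, since too much membrane protein can be as bad as too little. If both work only in the selection strain, the effect depends on background, so sequence both hosts and check for polarity and residual expression. A few large colonies in the densest spots suggest suppressors, whereas real rescue gives even growth down the series.

For the next round, measure the escape frequency with empty vector, then pool the hit plasmids and reselect once or twice in fresh cells, ideally the second mutant. Prioritise changes that recur independently, and rebuild and test each in a clean backbone, in a mutant with the rest of the pathway under native control.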